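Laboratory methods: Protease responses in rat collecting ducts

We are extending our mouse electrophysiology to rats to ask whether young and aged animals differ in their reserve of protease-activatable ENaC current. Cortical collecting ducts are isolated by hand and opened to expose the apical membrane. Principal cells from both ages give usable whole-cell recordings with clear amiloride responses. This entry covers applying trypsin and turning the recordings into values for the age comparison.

The customary approach is to apply trypsin until the current stabilizes and report the fold change, but native tubules may offer no stable level. In mice, the response peaks at about 3–5 minutes and then recedes, while collecting duct current also increases spontaneously. Late readings therefore miss activation and include more drift. Allow for both in rats.

1. Run pilots with 20 µg/ml trypsin and with mock exchanges. The times below come from one laboratory's mouse work and were not tested against plateau readings. If rat currents peak at another time, choose one new reading time for both ages before collecting data.
2. Supplement all trypsin-free bath solutions with 2 µg/ml soybean trypsin inhibitor, so that carryover cannot raise the baseline.
3. Remove and restore 4 µM amiloride in two-minute cycles from start to finish. Verify full washout, since lingering block hides current.
4. Obtain ΔI for each cycle by subtracting the blocked current from the current just before amiloride returns. This separates ENaC from leak.
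5. Complete two baseline cycles, with the second at −1 minute as the reference. A recent reference limits accumulated drift.
6. At zero, change both solutions to ones containing trypsin. Take the main measurement at +3 minutes, however weak the response looks, because extra waiting admits extra run-up.
7. Put separate cells of each age through the same schedule without enzyme. Drift could itself vary with age and masquerade as a difference in cleavage.
8. Compute R = ΔI(+3)/ΔI(−1), then subtract the age-matched mock mean from each treated R. This correction works because both groups have drifted for equally long.
9. Continue beyond five minutes and graph the groups together. Proteolysis should produce a quick rise distinct from the gradual control slope.
10. Give absolute currents alongside corrected ratios, because low baselines make ratios erratic. Call the outcome trypsin-activatable current, since it does not reveal what fraction of channels was incompletely cleaved.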